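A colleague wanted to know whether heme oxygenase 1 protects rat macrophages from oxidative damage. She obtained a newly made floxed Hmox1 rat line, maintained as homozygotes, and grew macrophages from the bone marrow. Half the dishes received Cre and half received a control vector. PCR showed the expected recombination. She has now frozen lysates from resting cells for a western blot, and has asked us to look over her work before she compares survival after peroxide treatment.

Every dish in this experiment, including the controls, carries two engineered copies of Hmox1. Nothing yet shows that those copies work. A loxP site or cassette can disturb splicing or transcription without Cre, leaving little for deletion to remove, while the PCR looks perfect. The mouse Atf4 floxed allele MGI:4360510 is reported, on limited evidence, to be a null of this kind because its cassette disrupts the first splice donor. Most floxed alleles are sound, but hers is untested.

The most useful addition is a true wild type, examined with the protein induced. She should proceed as follows.

1. Ask the supplier how Cre-negative homozygotes compare with wild types, and read any methods published by other users.
2. Sequence across both insertions and align them with the normal gene, inspecting splice sites even at noncoding exons.
3. Outcross the line, then intercross heterozygotes without Cre. Test the homozygote fraction at weaning against 25%, follow survival and look for knockout traits.
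4. Treat macrophages from several wild-type and homozygous littermates with hemin, and blot for heme oxygenase 1. Resting lysates may contain too little to reveal a deficit. Subtract background, normalize to loading, and divide the induced homozygote signal by the induced wild-type signal. Judge any shortfall against the spread among wild types.
5. Confirm stimulation with a marker independent of Hmox1, check downstream responses, and examine suspect splicing by RT-PCR.

A ratio near one, healthy rats and loss of protein after Cre would justify her design. An intermediate ratio means that wild types belong in every experiment. A ratio near zero means that she needs another validated allele or knockdown, although the rats could serve as whole-body knockouts. If induced wild types are blank too, she must fix the assay first.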